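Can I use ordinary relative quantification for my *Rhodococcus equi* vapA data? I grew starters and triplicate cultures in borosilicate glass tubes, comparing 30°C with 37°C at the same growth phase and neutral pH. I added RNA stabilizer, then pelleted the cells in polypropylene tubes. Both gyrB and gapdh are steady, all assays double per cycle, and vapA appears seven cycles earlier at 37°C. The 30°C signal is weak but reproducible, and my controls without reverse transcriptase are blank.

Yes, you can. A 30°C baseline becomes suspect when the bacteria grow in plastic, since some lots induce vapA and compress the temperature contrast. Yours grew in glass throughout and were already stabilized when you spun them in polypropylene, so that concern does not apply.

With unchanged reference genes and doubling per cycle, seven cycles gives 2^7, or about 128-fold higher expression at 37°C. That is in the expected range, and a little transcript at 30°C is normal. Normalize each replicate as usual and report the fold change with its uncertainty.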